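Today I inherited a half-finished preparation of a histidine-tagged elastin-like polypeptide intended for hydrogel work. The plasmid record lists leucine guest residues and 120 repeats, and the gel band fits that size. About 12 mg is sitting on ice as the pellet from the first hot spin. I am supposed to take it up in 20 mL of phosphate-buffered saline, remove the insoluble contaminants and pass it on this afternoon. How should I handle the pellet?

At 120 repeats, this is a long chain, and that decides the handling. The ELPs that tend to stay aggregated after cooling are short and hydrophobic, especially leucine constructs of about 20 repeats above roughly 0.4 mg/mL. Those call for minimal warm time and bath sonication on ice before the cold spin. Leucine chains of about 80–160 repeats ordinarily dissolve again when chilled. Mine falls well within that range, so the planned 0.6 mg/mL is reasonable and ordinary cold resuspension is the right choice.

1. I will chill the buffer on ice and precool the centrifuge and rotor to 4 °C.
2. I will remove any liquid left over from the hot spin, since it carries soluble contaminants.
3. I will add the 20 mL of cold buffer and loosen the pellet by slow pipetting, taking care to avoid foam.
4. I will mix gently in the cold until the ELP pellet has dispersed. Some haze may remain from denatured host proteins, which the next step is meant to remove.
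5. I will spin cold at our usual speed and transfer the supernatant, which holds the product, to a chilled tube.
6. I will run equivalent shares of the supernatant and pellet on the routine purity gel, measure the protein concentration and hand over the solution on ice.

Findings on redissolution vary among labs, so the length rule may not cover every construct. The gel gives me my own check, and I will keep the pellet until I have seen it. I expect the ELP band to be mainly in the supernatant.

Nothing in this preparation gives me a reason to add sonication or enlarge the buffer volume. Cooling should release the product and leave the contaminants behind, so I can go ahead on the original schedule.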